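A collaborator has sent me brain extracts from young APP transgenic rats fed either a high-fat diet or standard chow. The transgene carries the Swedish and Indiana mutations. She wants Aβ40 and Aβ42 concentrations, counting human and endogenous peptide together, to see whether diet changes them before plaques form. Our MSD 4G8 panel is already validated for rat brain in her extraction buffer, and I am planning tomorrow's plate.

Swedish and Indiana flank Aβ40 and Aβ42 without changing either peptide, so the transgene's products match the kit's human standards. Had these rats carried Arctic, inside the 4G8 epitope, I would question the absolute values and try both detectors on pooled extract, without presuming that 4G8 would lose. Here its binding site is intact, in the rats' own Aβ as well. I'll run the validated panel at our usual dilutions, with the supplied standards in matched buffer, and send her the concentrations and Aβ42/Aβ40 for each diet.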